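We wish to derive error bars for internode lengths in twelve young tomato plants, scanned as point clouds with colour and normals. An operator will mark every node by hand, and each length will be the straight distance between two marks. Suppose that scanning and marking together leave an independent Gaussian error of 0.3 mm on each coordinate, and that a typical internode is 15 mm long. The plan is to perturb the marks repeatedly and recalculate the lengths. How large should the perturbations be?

Set the standard deviation of the perturbations to the measurement error, 0.3 mm. This follows from the way a recorded length comes about.

Each node has a true position t, and the recorded mark is p = t + e. The three components of e are independent, with mean zero and standard deviation s. The vector between two marks is therefore the true vector plus e₂ − e₁. Independent variances add, so each component of that difference has variance 2s².

When the internode is much longer than s, sideways errors barely alter its length. To first order, only the component along the internode matters, and the length has standard deviation √2 × s. Simulated perturbations of size σ pass through the same calculation and give a spread of √2 × σ. The simulated spread thus matches the real uncertainty when σ = s.

Matching the instrument falls short when similar clouds are perturbed to train an organ segmentation network. With a small training set of young tomatoes carrying colour and normals, jitter up to 1% of plant height achieves almost nothing, while 4-11% largely prevents overfitting and improves F1 for stems and leaf stalks. There, σ is a training setting to be chosen on validation plants. Here, a person places the marks and a fixed formula gives the distance. Nothing is learned from the perturbed points, so σ stands purely for measurement error.

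The calculation runs as follows.

1. Keep the marked coordinates in millimetres and calculate L = ‖p₂ − p₁‖.
2. Add a separate Gaussian draw with mean zero and standard deviation 0.3 mm to each of the six coordinates.
3. Recalculate the distance.
4. Repeat 10,000 times, always starting from the original marks.
5. Take the standard deviation of the simulated distances, which will be close to √2 × 0.3 mm.

Use the 0.3 mm perturbations and report each internode length with a standard uncertainty of about 0.42 mm.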